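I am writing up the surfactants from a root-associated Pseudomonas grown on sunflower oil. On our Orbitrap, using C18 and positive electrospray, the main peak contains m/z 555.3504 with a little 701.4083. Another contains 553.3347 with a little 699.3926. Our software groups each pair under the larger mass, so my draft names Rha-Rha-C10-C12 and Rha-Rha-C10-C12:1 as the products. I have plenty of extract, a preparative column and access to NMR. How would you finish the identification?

I would reopen both names, because your products may well be mono-rhamnolipids. The software assumes that the larger ion is the parent, but electrospray can apparently attach released rhamnose to an intact molecule. This gives a weak ion with exactly the di-rhamnolipid formula, so neither Orbitrap accuracy nor a sugar loss in MS/MS decides the matter.

1. Plot 555.3504 with 701.4083, and 553.3347 with 699.3926, across the whole run. Keep both members of a pair only if each has its own peak. Expect a real di-rhamnolipid to emerge earlier.

2. Where the small heavy ion simply rises and falls with the dominant light one, adopt the mono-rhamnolipid as your working assignment. See whether both pairs also stay together on the preparative column, which would strengthen it.

3. Purify each peak and record an HSQC spectrum. You need independent evidence because di-rhamnolipids can fragment to mono ions. A single anomeric correlation near 4.6–4.8 ppm and 99–100 ppm indicates one rhamnose, whereas a di-rhamnolipid gives two anomeric correlations. This identifies the bulk material but can miss traces.

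4. If you can obtain mono and di standards, compare retention and confirm that your gradient separates them. Also inject pure mono-rhamnolipid at a comparable concentration and watch for the gain of 146.0579 Da. Support for this reaction is limited, and its mechanism remains an inference.

5. Give source adjustments little weight. Dilution should in principle suppress a two-molecule product disproportionately, but softer source voltages could protect either a real parent or an artifact.

6. Work out the chains from MS/MS of the accepted compounds. A 170.131 Da loss places a saturated C10 unit at the terminal position, and the remainder gives the other chain. Check the chain order in your names accordingly.

7. If one sugar is confirmed, report two mono-rhamnolipids and list 701.4083 and 699.3926 as probable source artifacts. Keep the names putative until NMR or standards support them, and avoid claiming that the strain is incapable of making di-rhamnolipids.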